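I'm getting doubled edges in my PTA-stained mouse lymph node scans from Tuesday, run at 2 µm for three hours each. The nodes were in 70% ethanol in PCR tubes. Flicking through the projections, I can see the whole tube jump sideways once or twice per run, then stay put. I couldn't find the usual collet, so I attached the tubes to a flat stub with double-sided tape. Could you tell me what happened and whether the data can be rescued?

The tube almost certainly slipped on the tape. Projections taken before and after each jump place the node in different positions, so the reconstruction shows two overlapping copies. There's a good chance of rescuing the data, because a sudden shift of the whole sample is among the easiest movements to correct.

Work on a copy of the raw projections:

- Find the frame where each jump happens. It shows as a step in the tube's edge on the sinogram.
- Measure the horizontal and vertical offset across the jump, shift the later frames back, and reconstruct. Your scanner's motion correction may accept these offsets, or you can translate the frames in Fiji.
- If doubling remains, let the correction vary with angle. A tube that slips on the stub then rotates about the axis from a new position, so its horizontal offset is sinusoidal. Track the tube's centre, fit a sinusoid to each stable segment, and shift them all onto one curve.
- Drop or interpolate any frames blurred by the jump itself.

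If you scanned through 360° and one uninterrupted stretch covers 180° plus the fan angle, try reconstructing that alone first. It will be noisier but needs no alignment. A tube that tilted needs a geometry correction in something like ASTRA, and at that point rescanning is usually quicker. PTA staining is stable in 70% ethanol, so the nodes should still be fine.

For the rescan, use the collet, or fix the tube to the stub with epoxy or hot glue. Wedge the node gently with foam or a cut pipette tip, seal the lid, and let it settle for half an hour. In either the rescued or the new scans, a single sharp tube wall tells you the problem is solved.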